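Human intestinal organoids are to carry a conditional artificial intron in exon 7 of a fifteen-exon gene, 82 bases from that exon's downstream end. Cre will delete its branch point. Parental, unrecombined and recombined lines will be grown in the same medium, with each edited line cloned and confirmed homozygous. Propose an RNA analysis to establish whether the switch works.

Model answer. Contamination by unedited cells is the obvious concern, but cloning and genotyping deal with it. The less obvious one is that an exon now contains a donor with more than one available acceptor. Competing splice choices yield RNAs that share most of their sequence, so assays of shared regions add them together.

Here, splicing directly to exon 8 would omit 82 bases, and distant qPCR would overestimate intact message. This can affect some transcripts before Cre and essentially all afterwards in mice. Human results are mixed and its prevalence is unknown, so it must be tested.

First confirm that the frameshift from losing 82 bases creates an early stop, and choose another site if it doesn't. Amplify from exon 6 to exons 8 and 9 in all three lines, and sequence every product, watching for one 82 bases short. Then quantify the junction of the 82-base portion with exon 8, and a distant junction, relative to parental levels. A selective local deficit before Cre suggests partial impairment. After Cre, distant signal with that portion absent is compatible with a null, which should be confirmed by protein loss.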